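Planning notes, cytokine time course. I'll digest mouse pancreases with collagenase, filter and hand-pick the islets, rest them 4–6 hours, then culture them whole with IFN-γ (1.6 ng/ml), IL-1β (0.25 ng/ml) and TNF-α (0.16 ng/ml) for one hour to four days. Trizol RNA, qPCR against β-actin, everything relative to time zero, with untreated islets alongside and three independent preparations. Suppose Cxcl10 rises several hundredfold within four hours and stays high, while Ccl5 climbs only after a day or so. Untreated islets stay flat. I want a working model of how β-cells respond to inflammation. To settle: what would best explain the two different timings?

The obvious reading is that the two genes have different requirements for switching on. IFN-γ activates STAT1, and IL-1β and TNF-α activate NF-κB, all within minutes and using proteins already present. Cxcl10 responds directly to that combination, so a large rise by four hours fits, and continued exposure would keep it high. A day's lag for Ccl5 suggests a further step, such as building up an induced factor like IRF1 or opening chromatin. Flat untreated islets rule out isolation stress or time in culture as the cause on their own.

Could the timings belong to immune cells carried along with the islets? Hand-picking removes lymph nodes and most exocrine debris, leaving mainly resident macrophages, at roughly 1% of cells against about 70% for β-cells. To supply most of either transcript, they would need to make around seventy times more per cell, or higher. That would be a serious possibility in infiltrated islets, or if β-cells could barely respond. But nothing here suggests insulitis, and β-cells have receptors for all three cytokines and can express both chemokines. Macrophages probably add some signal, but I have no good reason to build the model around them.

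The first reading holds as my working model: β-cells respond in two stages, with Cxcl10 induced directly by STAT1 and NF-κB, and Ccl5 following as a secondary response once sustained signalling has supplied the additional factors it needs.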